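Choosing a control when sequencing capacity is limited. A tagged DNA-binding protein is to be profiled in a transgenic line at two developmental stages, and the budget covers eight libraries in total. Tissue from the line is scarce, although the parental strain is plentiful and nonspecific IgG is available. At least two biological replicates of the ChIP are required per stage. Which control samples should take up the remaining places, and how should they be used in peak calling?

I would use the four remaining places for one input from the transgenic line and one mock IP from the parental strain at each stage. The mock should use the same anti-tag antibody, chromatin amount and protocol as the real ChIP.

These controls do different jobs. Input captures shearing bias and copy number, so it has to come from the transgenic line, where extra transgene copies can otherwise look like binding. It costs very little tissue: save 2 to 5% of each sonicated preparation and pool equal amounts of DNA from the two replicates within each stage. The parental IP reveals antibody cross-reactivity and sticky, highly transcribed regions. IgG is less useful because it misses that antibody's cross-reactivity and often gives sparse, uneven libraries.

Call each replicate against its stage's input with MACS2 or MACS3, using a relaxed threshold such as p < 0.01, and keep peaks passing IDR at 0.05. Then count ChIP and mock reads over those peaks, normalise for depth, and discard sites that aren't clearly above the mock. Twofold is a reasonable starting point, checked against known targets. Exclude blacklisted regions and any genomic sequence carried in the transgene. For a BAC or fosmid, false peaks can survive both controls, so set aside the clone's whole source interval and restore individual peaks only on independent evidence, such as a strong motif match at a distinct summit. Sequence the inputs at least as deeply as the ChIPs, and compare stages using counts over a common peak set in DiffBind, since overlapping two peak lists exaggerates differences.

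If the main aim is a quantitative comparison between stages and tissue allows, three ChIPs and one pooled input per stage is the better design, with the parental IP checked by qPCR. Four individually matched inputs make more sense when shearing varies noticeably between preparations and the antibody is already known to be clean in that tissue.

Work out fixation and sonication on the plentiful parental tissue first, and freeze some of each unpooled input in case you need to sequence it later.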